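A speech scientist would naturally assume that setting feedback software to remove all vowel variation gives the speaker perfectly steady vowels to hear. In fact, much of the variation can remain, probably because the software tracks and filters speech imperfectly. The general difficulty is that requesting zero doesn't ensure zero, and whatever remains gets explained in some other way.

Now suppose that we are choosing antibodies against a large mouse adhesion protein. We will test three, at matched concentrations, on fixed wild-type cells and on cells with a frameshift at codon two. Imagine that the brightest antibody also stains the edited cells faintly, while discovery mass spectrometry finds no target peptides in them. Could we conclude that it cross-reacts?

The frameshift is our request for zero, and the faint stain may be the part that was never removed. If so, we would discard our most sensitive antibody for telling the truth, and keep the ones too weak to see the remainder. The speech scientist can simply re-measure the headphone signal, but our second instrument may be less sensitive than our first.

So we cannot conclude that yet. A frameshift at the start can leave up to around a tenth of normal protein, probably by translation from further along, without yielding any identified peptides. Make an independent gene deletion, check the locus, confirm that the transcript has gone, and stain all three lines together. If the faint signal disappears in the deletion, it indicates residual protein. If it persists equally across replicates, you may call it background.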